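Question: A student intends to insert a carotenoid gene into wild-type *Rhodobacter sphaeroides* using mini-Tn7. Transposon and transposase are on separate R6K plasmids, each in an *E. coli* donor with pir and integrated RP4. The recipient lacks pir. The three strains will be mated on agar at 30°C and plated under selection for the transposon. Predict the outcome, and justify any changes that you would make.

Model answer: R6K cannot replicate in a recipient lacking pir, so false positives from free plasmid can be dismissed, provided that the resistant donor is counterselected, for example through DAP auxotrophy. More important is that the design is complete on paper but has no measured efficiency. A list of components shows that a process is possible, whereas its frequency in a given organism has to be found by experiment.

The donors supply transfer functions, transposase and transposon, so one would predict integrants. Yet limited experience with wild-type *R. sphaeroides* shows that this combination can yield none. The student may face empty plates and wrongly suspect the carotenoid gene.

The first change could not be deduced from the design. A fourth strain with a conjugal helper plasmid, such as pEVS104, recovers integrants despite duplicating the donors' functions. Its mechanism is unknown. It should be counterselectable and included from the outset.

The second is to express tnsABCD from a replicating pBBR1 plasmid in the recipient before mating. Recovery rises substantially, probably because transient expression is otherwise insufficient. Integrants are then grown for a day without selection, and about twenty are patched to identify plasmid-free clones.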